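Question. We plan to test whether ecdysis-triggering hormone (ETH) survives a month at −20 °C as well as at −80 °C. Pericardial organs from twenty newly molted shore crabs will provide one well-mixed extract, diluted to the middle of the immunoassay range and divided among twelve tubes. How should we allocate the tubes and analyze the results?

Model answer. Measuring a hormone in dissected tissue raises the possibility that its richest part was left behind. ETH is concentrated on easily lost bars, especially vulnerable around the molt. Their loss can mimic about 95% depletion, and an evenly spread peptide such as CCAP cannot reveal it, because it is distributed differently.

To bias a comparison, though, that loss must differ between groups. These dissections may well miss ETH, but every tube comes from the same mixture and starts with the same amount.

Proceed normally, with no anatomical scoring. Randomly assign six tubes to each freezer, assay them together after a month, and report the ratio of mean ETH concentrations with a confidence interval.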